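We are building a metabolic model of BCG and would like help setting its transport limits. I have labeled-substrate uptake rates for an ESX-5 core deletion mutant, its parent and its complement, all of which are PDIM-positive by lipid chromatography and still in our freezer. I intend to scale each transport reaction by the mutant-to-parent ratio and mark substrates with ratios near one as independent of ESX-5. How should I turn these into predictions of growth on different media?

Those ratios may combine two effects. Viable ESX-5 mutants are selected for leaky outer membranes, sometimes with PDIM intact. Extra passive entry could offset lost uptake, giving a ratio near one for a substrate that really depends on ESX-5. The evidence is sparse and extrapolated to BCG, so check your strains before fitting.

1. Thaw all three and prepare at least triplicate lawns. Apply discs of ampicillin with clavulanic acid, whose activity depends on crossing the outer membrane. Start at the M. marinum amounts, 200 µg and 25 µg respectively, checking that a PDIM-deficient control separates from the parent.
2. Convert zone diameters to areas with π × (diameter/2)² and weigh differences against replicate variation.
3. Treat hypersensitivity shared by mutant and complement as a likely background defect, provided the complement secretes PE_PGRS proteins again.
4. In that case, estimate gene effects from mutant-to-complement ratios and label the model as specific to the leaky background. Leave unchanged substrates unresolved.

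If both strains instead match the parent, reconfirm gene inactivation, then use your original ratios wherever complementation reverses the change.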